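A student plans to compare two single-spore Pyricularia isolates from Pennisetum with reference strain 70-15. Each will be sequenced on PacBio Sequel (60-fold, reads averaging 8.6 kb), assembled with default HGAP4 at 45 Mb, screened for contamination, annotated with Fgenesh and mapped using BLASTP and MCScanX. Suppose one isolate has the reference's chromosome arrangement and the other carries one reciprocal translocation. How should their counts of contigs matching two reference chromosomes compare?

I start with the geometry. A reciprocal translocation creates two junctions, each joining parts of two reference chromosomes, while an unchanged arrangement creates none.

What else differs between the isolates and 70-15? They probably have different transposons and gene duplications, so stray BLASTP hits could link chromosomes in both. That background needn't cancel, but counting only long MCScanX blocks of single-copy genes should remove nearly all of it.

Could HGAP4 invent a fusion? Misjoins arise separately in each assembly, so I can't assume they cancel either, and just two could erase the difference. However, these are haploid, single-spore isolates, and 60-fold coverage supplies many reads longer than typical 5 to 7 kb retrotransposons. Where repeats remain unresolved, the assembler usually ends the contig. A misjoin is possible, but I wouldn't expect enough to obscure the comparison. That same caution could hide a real junction within a long repeat cluster, though most positions should be spanned.

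I therefore expect about two such contigs in the translocation isolate and none in the other, with one or both lost only if the assembly breaks at the junctions. I would confirm that the two contigs join the same chromosome pair in complementary ways, with reads spanning each junction into unique sequence.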